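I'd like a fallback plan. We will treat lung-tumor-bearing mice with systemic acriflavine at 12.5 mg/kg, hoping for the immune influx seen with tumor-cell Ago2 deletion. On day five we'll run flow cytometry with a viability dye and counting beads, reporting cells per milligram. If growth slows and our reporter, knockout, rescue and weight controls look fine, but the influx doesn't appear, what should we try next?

Smaller tumors naturally yield fewer cells, but reporting per milligram already allows for that. Consider instead that you're dosing the cells you hope to attract, which the genetic experiment never does. Direct effects on such bystanders can outweigh any signal calling them in, so raising the dose could take you further from your goal.

Even with those controls passed, acriflavine can leave half the usual leukocytes and inhibit growth independently of T and B cells. Deletion brings in about triple and relies on adaptive immunity. Leukocyte toxicity is only a candidate explanation, and not every lab sees this pattern, so verify it.

Count leukocytes in blood, spleen and treated knockout tumors, where losses would indicate action beyond cancer-cell Ago2. Then test drug and deletion side by side in normal and Rag2-deficient mice. If they disagree on either infiltration or immune dependence, keep the knockout for your mechanistic work and try another inhibitor.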